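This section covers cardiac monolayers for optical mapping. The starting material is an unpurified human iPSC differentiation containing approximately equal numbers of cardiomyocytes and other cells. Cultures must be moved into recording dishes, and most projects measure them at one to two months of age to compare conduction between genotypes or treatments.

The natural first choice is to replate shortly before recording, but older cells often reconnect poorly, mimicking disease.

1. Replate every group on the same day, within days 12-18, because sheet-forming ability can decline around day 20.
2. Finish all ageing in those dishes, which avoids late dissociation.
3. Allow at least 10 days before mapping, since conduction recovers gradually.
4. Keep age-matched, undissociated wells to reveal handling effects.
5. For new lines, replate on days 14, 18 and 24 and map at one age, because evidence for the boundary is limited.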